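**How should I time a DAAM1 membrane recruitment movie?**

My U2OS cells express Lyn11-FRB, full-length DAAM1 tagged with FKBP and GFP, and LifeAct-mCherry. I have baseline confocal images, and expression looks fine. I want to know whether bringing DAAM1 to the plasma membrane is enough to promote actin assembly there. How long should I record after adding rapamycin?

**Best answer**

Normally you would add rapamycin and film for a few minutes, but DAAM1 may barely move, apparently because actin holds it. Release it by giving 500 nM latrunculin A together with 1 µM rapamycin for about 15–20 minutes, imaging every minute. Once actin foci appear and DAAM1 reaches the membrane, wash three times within about three minutes in warm medium containing 1 µM rapamycin without latrunculin. Film immediately, since regrowth starts within two to three minutes. These timings rest on few cells, so check them in a trial dish.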